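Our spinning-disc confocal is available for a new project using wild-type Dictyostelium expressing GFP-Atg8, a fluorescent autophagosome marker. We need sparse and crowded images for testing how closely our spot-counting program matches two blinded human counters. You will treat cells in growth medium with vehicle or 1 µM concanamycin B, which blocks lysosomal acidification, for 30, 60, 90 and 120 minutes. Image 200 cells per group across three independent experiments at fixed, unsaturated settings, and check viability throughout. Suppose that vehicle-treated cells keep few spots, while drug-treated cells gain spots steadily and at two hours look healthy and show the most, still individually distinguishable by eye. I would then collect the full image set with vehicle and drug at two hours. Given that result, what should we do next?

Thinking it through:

These images only have to provide sparse and crowded fields in which a program and two people can count the same spots. Does it matter, then, why the spots accumulate? Blocking acidification slows degradation and preserves GFP fluorescence that acid would quench, so the spots may include autolysosomes or aggregates as well as autophagosomes. That would complicate a claim about autophagy, but agreement between counters does not depend on what each spot contains.

Could two hours of drug damage the cells enough to make the images unrepresentative? Prolonged loss of acidification can stress Dictyostelium, and rounded or dying cells might have misleading background fluorescence. But viability is checked throughout, and the cells look healthy at the very time chosen. A steady rise in spots also gives no hint of an abrupt collapse, so I see no reason to retreat to an earlier point.

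Might the spots be too crowded for a meaningful human reference? Objects closer than roughly a quarter of a micrometre would merge, and widespread merging would turn counting into guesswork. Here they remain individually distinguishable by eye, and the unsaturated settings keep bright neighbours from clipping into one patch. Occasional close pairs are exactly what a crowded test should contain, and having two counters shows how much people themselves disagree.

Could recognizing the treatment bias those counters? They may guess that a crowded cell received the drug, but that tells them neither its exact count nor the program's answer. Both they and the program see the same pixels, acquired at fixed settings. With 200 cells per group across three independent experiments, there should also be enough variation to assess agreement at both densities.

The result you describe supplies the contrast you need, and I am confident that two hours is a suitable choice. Collect the full image set with vehicle and 1 µM concanamycin B at that time, then compare the program with the two blinded counters as planned.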